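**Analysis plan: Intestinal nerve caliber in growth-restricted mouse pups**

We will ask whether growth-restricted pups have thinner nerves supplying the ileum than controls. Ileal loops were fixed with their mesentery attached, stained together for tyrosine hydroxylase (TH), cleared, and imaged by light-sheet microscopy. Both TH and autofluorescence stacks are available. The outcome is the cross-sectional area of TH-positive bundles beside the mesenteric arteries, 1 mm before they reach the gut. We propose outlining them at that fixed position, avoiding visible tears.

**Choice of region.** Sampling at a fixed position can fail when TH is measured within the gut wall. Outer muscle and myenteric plexus may have peeled away almost invisibly, and bright incoming bundles may inflate the wall's mean. Such measurements need a 3D surface inspection, followed by trimming to bundle-free wall that retains both plexuses.

Our measurement lies in the mesentery, 1 mm from the gut. No wall layer contributes to it, and the bundles are themselves the object of study. We will therefore use the fixed position as proposed, without screening the wall for plexus completeness.

**Procedure.**

1. A colleague will code the stacks so that the analyst cannot identify the groups.
2. We will select arteries supplying the same stretch of ileum in each pup, using distance from the cecum as the guide.
3. On autofluorescence, we will mark a point 1 mm from the wall along each artery. Sites that are torn or incompletely imaged will be omitted and logged.
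4. With TH displayed, we will identify each accompanying bundle and reslice perpendicular to its course, because oblique cuts exaggerate area.
5. We will outline each bundle using one boundary rule and calculate its area as the enclosed pixel count multiplied by the calibrated pixel area.
6. We will average the areas within each pup and report the group difference with a confidence interval, accounting for shared litters.

**Checks and interpretation.** We will compare the proportion of omitted sites between groups and repeat the measurement with slightly tighter and looser boundaries. Because TH content can change without axon loss, we will inspect faint bundles in the original slices to make sure their edges have been captured. Conclusions will concern the caliber of the supplying bundles and will not extend to fiber density inside the wall.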